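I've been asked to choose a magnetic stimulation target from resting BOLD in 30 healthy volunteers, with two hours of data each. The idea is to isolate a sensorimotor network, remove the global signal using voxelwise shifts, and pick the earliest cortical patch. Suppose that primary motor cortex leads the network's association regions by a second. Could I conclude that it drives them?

What am I actually ranking? I want the order in which things start, but I only see the order in which their aftereffects appear. If some sites are quicker to show an effect, they will win that race even when everyone starts together.

My aftereffect is a change in blood oxygenation, and primary cortex tends to produce it early. A full second is also long for neural conduction, yet ordinary for vascular variation. I might select the patch with the promptest vessels and call it the driver.

Doesn't the shifted regression protect me? It would help if the delays belonged only to one global signal riding through in the blood. But cortical lags most likely come mainly from local hemodynamic response timing. A synchronous trigger can bring out a similar pattern, and a network's own activity passes through the same vessels. Its delays would remain.

So I couldn't draw that conclusion. Results from other labs are mixed, and I need to check ours. I'll map lags against the gray matter mean before regression, at 0.01–0.1 Hz, then against the network's own time course. I'll center both maps, correlate them over shared voxels, and test the Fisher-transformed values across volunteers. Agreement would point toward vascular timing. Before ranking any targets, I'll correct with the global lag map, treating it as an approximation and any surviving lead as provisional.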